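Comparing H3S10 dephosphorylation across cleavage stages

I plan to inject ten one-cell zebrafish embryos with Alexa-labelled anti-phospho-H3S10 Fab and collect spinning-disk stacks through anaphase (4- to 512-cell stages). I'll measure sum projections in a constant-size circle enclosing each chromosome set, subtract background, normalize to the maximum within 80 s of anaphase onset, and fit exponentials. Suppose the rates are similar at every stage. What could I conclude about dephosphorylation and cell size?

The Fab exchanges rapidly on phosphorylated H3S10, so its concentration on chromosomes falls as the mark is removed. Normalizing each trace takes out differences in starting brightness, and the fitted constant describes the fractional rate of loss. Between the 4- and 512-cell stages, seven divisions reduce cell volume roughly a hundredfold, which gives a substantial size dependence ample room to appear.

Could chromosome decondensation produce the decay instead? It would lower peak brightness, but you are summing through the stack and measuring a constant area that encloses the whole chromosome set. Spreading the same bound Fab over more pixels within that region leaves the background-subtracted total unchanged. Labelled chromatin would have to leave the circle or the stack to mimic dephosphorylation. Your region encloses it, and most nuclear expansion comes after anaphase anyway, so decondensation does not account for the decay or its similarity across stages.

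You could conclude that net H3S10 dephosphorylation during anaphase, as reported by the Fab, proceeds at about the same rate regardless of cell size over this range. Give the rate or half-time for each stage with confidence intervals, using embryos as the replicates, to show how close the agreement is. Within that precision, the mark is removed on the same timescale in large and small blastomeres.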